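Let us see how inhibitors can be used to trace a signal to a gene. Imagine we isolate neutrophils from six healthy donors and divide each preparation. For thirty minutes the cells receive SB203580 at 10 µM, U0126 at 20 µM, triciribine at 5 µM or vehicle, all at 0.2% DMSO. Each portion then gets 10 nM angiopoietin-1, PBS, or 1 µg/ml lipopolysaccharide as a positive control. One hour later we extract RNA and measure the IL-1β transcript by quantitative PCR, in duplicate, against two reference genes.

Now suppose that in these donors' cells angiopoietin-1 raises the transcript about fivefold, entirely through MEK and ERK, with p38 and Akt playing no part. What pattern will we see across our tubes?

We will see angiopoietin-1 raise the IL-1β transcript about fivefold in the vehicle, SB203580 and triciribine tubes, while with U0126 it stays at or near its matched PBS level. Lipopolysaccharide should give a strong rise with vehicle, confirming that our cells can respond.

The pattern follows from where each drug acts. U0126 inhibits MEK1 and MEK2, and thirty minutes at 20 µM is ample to prevent ERK activation. SB203580 inhibits p38 and triciribine prevents Akt activation, so both leave the route from angiopoietin-1 to the gene open. Lipopolysaccharide uses several routes, including NF-κB and p38, and its response need not show the same sensitivities.

We might wonder whether an inhibitor could mislead us by shifting the resting transcript level. Each has its own PBS tube, however, so we can measure the rise against the appropriate baseline. The DMSO is equal throughout, and each donor serves as their own control. Across the six donors, then, only U0126 removes the induction, and we trace the signal through MEK and ERK.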